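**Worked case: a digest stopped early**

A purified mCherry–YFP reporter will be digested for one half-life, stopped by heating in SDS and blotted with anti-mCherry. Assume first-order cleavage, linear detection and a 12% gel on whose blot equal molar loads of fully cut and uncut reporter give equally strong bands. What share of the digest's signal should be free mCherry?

Cutting during electrophoresis is no concern, as hot SDS stops the enzyme. The prediction does convert amounts of two different proteins into band intensities, which misleads if one gives less signal per molecule. Free mCherry can do so badly enough to make cleavage appear five to nine times lower than a YFP blot indicates, perhaps because it transfers poorly.

Here, though, equal loads give equal bands. The relative response, k, is therefore 1, and the corrected fraction P/(P + kU) reduces to the ordinary ratio of product signal to total signal. One half-life leaves half the reporter intact, so expect about 50% in the free mCherry band, and use the simple ratio as it stands.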